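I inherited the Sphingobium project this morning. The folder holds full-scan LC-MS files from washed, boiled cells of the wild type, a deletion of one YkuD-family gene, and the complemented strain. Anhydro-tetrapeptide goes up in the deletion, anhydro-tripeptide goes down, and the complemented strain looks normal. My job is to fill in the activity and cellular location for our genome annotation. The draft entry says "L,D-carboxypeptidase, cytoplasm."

That draft assumes the tripeptide was made from soluble tetrapeptide. But both were pieces of wall first. If this gene encodes a periplasmic L,D-transpeptidase, the mutant wall would simply have fewer tripeptides to shed. Complementation would fix that too, and a boiled extract cannot tell me the compartment.

I need something made only in the cytoplasm, so I'll start with UDP-MurNAc-tetrapeptide in these scans. Failed trimming should let Mpl build plenty of it, while UDP-MurNAc-pentapeptide drops.

I also need the source material. I'll digest sacculi with muramidase and see whether 3-3 links, tripeptides and glycine-exchanged stems are depleted, as transpeptidase loss predicts. Paralogs could mask that, and these signatures are poorly tested across species, so I'll search the genome as well.

Then I'll cut off import by deleting ampG in parent and mutant, keeping pellets and supernatants. If their anhydro-tetrapeptide levels converge, that supports the cytoplasm. A remaining gap points upstream of import.

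Localization and a purified-enzyme assay can follow. Both annotation fields stay unresolved today.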